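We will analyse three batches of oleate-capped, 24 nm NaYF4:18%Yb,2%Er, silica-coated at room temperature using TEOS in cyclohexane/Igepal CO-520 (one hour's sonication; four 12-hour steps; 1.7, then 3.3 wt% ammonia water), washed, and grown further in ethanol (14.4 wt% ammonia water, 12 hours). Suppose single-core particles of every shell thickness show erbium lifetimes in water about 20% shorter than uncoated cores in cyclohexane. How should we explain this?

A lifetime 20% shorter corresponds to a decay rate about 25% higher. The natural explanation is quenching by O–H vibrations, which efficiently relax erbium and the ytterbium that feeds it. If that explanation were wrong despite uniform, single-core particles, the unseen step would most plausibly be damage to the cores during coating.

A change of crystal structure would require substantial lattice rearrangement. Phase conversion of NaYF4 normally needs temperatures of hundreds of degrees or hydrothermal conditions, which ordinary sonication and room-temperature ammonia do not provide to the cores. Slight surface fluoride loss is more credible, but the media are mostly organic and limit dissolution. Diffraction could confirm the phase, although a transformation is unlikely.

The comparison also changes the refractive index. However, moving from cyclohexane, about 1.43, to water, about 1.33, should slightly slow radiative decay, so this has the wrong sign to explain the shortening.

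The likeliest explanation is therefore quenching by water and hydroxyl groups near the core surface. Coating displaces the hydrophobic oleate, and silica grown at room temperature is microporous, hydrated and rich in silanols. Because transfer to these vibrations acts over only a few nanometres, adding more permeable silica outside leaves the relevant environment nearly unchanged, which accounts for the similar lifetimes at every thickness. The data do not separate pore water from silanols or minor surface defects. Lifetime recovery in D2O would estimate the contribution of exchangeable O–H groups.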